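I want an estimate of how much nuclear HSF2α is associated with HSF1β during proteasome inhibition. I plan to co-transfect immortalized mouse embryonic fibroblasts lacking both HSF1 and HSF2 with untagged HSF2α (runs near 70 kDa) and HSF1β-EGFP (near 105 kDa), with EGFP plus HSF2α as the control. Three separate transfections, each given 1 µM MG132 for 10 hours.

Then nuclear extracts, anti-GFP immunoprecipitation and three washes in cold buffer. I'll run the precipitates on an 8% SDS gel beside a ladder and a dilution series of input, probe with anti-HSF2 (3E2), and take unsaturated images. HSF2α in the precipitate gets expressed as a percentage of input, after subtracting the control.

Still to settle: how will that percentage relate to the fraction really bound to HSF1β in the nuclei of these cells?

Our readout is antibody staining near 70 kDa, so let's ask what we would see there if nothing were associated. Could 3E2 recognise the concentrated HSF1β-EGFP? The EGFP control would miss that, but the fusion runs near 105 kDa, well resolved on an 8% gel. We would need both cross-reaction by an HSF2 monoclonal and a fusion fragment of just the wrong size, which is unlikely. Antibody heavy chain runs lower, near 50 kDa, and the control subtracts HSF2α stuck to beads or EGFP.

Now, what could hide real association? We count only complexes that are extracted, captured and retained. HSF1 and HSF2 form coiled-coil heterotrimers, which should largely survive three cold washes, although looser contacts may not. Capture matters proportionally: if we recover half the fusion, we see roughly half the associated HSF2α. Material left in the nuclear pellet after MG132 escapes both input and precipitate.

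We should therefore expect the percentage to reflect real association and to be a lower estimate of the bound fraction in the extract. Probing input, unbound fraction and precipitate for GFP lets us correct for capture, and checking the pellet for HSF2α tells us how well the extract represents these transfected nuclei.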